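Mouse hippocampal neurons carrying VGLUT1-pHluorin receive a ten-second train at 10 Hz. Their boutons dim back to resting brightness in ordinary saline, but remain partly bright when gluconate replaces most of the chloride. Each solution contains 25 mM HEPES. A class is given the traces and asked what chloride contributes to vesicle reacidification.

**1. Does identical HEPES isolate chloride's contribution?**

It does not. Once chloride is scarce, trapped buffer that was previously harmless can limit how far vesicles acidify.

**2. Which recordings are missing?**

The class needs chloride, gluconate and non-buffering methanesulfonate, each at 5 and 25 mM HEPES, including post-stimulus acid quenches to time acidification.

**3. What should they expect and conclude?**

Lower HEPES or methanesulfonate should remove the plateau but leave acidification slow, showing that chloride accelerates acidification while the endpoint depends on buffering. This expectation rests on little evidence, so they must check it.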